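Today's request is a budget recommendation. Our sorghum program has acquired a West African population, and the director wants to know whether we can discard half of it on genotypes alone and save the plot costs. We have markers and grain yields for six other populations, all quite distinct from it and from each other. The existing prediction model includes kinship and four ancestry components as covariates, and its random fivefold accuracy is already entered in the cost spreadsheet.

The saving is worthwhile only if we can order lines within an unseen population, and the spreadsheet figure does not measure that. Random folds also hide the risk from those covariates. Their unshrunk slopes may extrapolate badly, occasionally taking tenths off the correlation. Substituting population labels would usually cost accuracy too.

My baseline will be genomic BLUP with a lone intercept: y = μ + u + e, with Var(u) = Gσ² and G describing relationships across all seven populations. I will remove design effects from the yields but retain genetic differences between populations.

Next I will drop each recorded population completely, predict its u values, and correlate them with its yields. Reports on these covariates conflict, so the existing model gets the same test and stays only if it wins consistently.

For the budget, I will calculate the yield gained by keeping each omitted population's predicted top half, and report the mean and worst case. If the newcomers have few training relationships left once I subtract the leading components from G, I will advise against heavy culling.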